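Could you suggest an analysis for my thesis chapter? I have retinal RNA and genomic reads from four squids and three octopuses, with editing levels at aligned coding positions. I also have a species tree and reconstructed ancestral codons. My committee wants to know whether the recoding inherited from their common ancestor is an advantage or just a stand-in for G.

Build the chapter on a prediction: stand-ins should be replaced by genomic G at least at the neutral rate. Don't use your reconstructions to exclude restorative edits. An ancestral G was evidently tolerable, but that is expected under either explanation.

1. Choose a descendant to test and withhold it from conservation filters and editing calls. Accept sites edited in two other species, averaging their levels.

2. Among sites below 5% editing, divide nonsynonymous by synonymous counts. Multiply by the synonymous count above 10%. This caps the strong recoding sites favouring A, provided weak sites favour A and stronger harmful editing is purged no less efficiently. Assign the remaining strong recoding count to G.

3. Multiply the A class by the path's background nonsynonymous A-to-G rate and the G class by the synonymous rate, then add.

4. Simulate that total with sampling uncertainty. Significantly fewer observed replacements indicate an advantage, without identifying individual sites.

Whether recoding sites are replaced more slowly or faster than synonymous edited sites remains disputed between groups. Show your committee reruns changing only the species, then only the ancestral editing definition.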